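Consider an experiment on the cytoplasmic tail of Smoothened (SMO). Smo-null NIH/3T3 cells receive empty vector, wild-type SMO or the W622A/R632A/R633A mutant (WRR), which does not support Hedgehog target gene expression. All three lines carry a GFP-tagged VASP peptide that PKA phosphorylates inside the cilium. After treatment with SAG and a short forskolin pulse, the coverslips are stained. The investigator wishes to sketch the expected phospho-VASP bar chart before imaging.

The usual sketch puts WRR beside empty vector, reasoning that failed transcription means unrestrained PKA. This can overshoot by the entire distance between null and rescued cells. Draw WRR low, near wild type, because it can suppress the reporter without inducing Gli1.

Suppression is weakened instead by A635S, a substitution intended to convert the pseudosubstrate into a substrate, although its bar need not reach the null level. Always predict phosphorylation and transcription individually. Since findings differ among laboratories, verify the pattern by staining and measuring Gli1 mRNA in parallel cultures, including A635S.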